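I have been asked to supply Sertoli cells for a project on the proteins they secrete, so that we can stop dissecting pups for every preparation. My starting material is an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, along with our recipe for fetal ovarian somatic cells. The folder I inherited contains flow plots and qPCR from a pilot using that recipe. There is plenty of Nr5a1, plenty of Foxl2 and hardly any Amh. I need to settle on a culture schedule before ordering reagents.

What stands out is Foxl2 in cells that are XY and already Nr5a1-positive. They are reaching a gonadal state and then turning ovarian, so I would be collecting secretions from the wrong cell type. I need to block WNT once induction is under way, which means adding 20 μM IWR1 on day 4.

My instinct is to drop BMP4 too, given its pro-ovarian role in embryos. But it is part of the induction medium, functional Sertoli-like cells develop with it present, and removing it would be an experiment of its own. Pushing FGF9 to 100 ng/mL would not do the inhibitor's job. CHIR99021 also stays, since I need it for Nr5a1.

My schedule will be as follows.

1. I will induce epiblast-like cells for 42 hours, then move to supplemented Glasgow's medium with 10% KnockOut Serum Replacement, which is reportedly better than 15%.
2. On day 0, I will aggregate them with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF.
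3. On day 2, I will switch to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. On day 4, I will switch to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**, leaving some wells without inhibitor.
5. Around day 8, I will sort Nr5a1-high, Sox9-high, PDGFRα-negative cells. Day 6 would be too soon.

I must order enough IWR1 for 20 μM, rather than the familiar 2 μM. Nobody knows the minimum, so any titration of mine will include 20.

Before collecting proteins, I want Amh, Dhh and Hsd17b3 up, and Foxl2, Fst and Rspo1 down, relative to untreated Nr5a1-positive cells. I will also stain for AMH and PAX8, since Sox9 picks up supporting-like cells too. Markers cannot tell me whether secretion is normal, so I will check key proteins against primary Sertoli cells.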